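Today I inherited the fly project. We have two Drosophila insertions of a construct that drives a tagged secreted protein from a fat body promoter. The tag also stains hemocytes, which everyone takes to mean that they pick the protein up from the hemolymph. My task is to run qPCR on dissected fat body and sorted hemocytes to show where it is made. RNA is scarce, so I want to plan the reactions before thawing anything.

I should survey both insertions against nontransgenic flies and hold back RNA to test each strand. Turning it all into random-primed cDNA would make sense and antisense indistinguishable.

Mouse thymus shows why I cannot trust the promoter or a functional readout. Routine qPCR finds Ova only in mature medullary epithelial cells in RIP-OVAhi, but also in dendritic and other antigen-presenting cells in RIP-mOVA. Antisense is a plausible explanation, though unsettled, and my construct may behave differently.

If hemocytes are negative, strand testing adds little. If they are positive, I will compare the transgene with a fat body marker, each as 2^(−ΔΔCt) relative to fat body. A large transgene excess argues against carryover.

Then I will prime reverse transcription with the reverse primer for sense (S), the forward primer for antisense (A), and nothing for background, moving to tagged primers if self-priming is high. Standard curves will give background-corrected S and S/(S+A), which I will check by in situ hybridization. I can argue for uptake only if tag-bearing hemocytes lack sense RNA.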